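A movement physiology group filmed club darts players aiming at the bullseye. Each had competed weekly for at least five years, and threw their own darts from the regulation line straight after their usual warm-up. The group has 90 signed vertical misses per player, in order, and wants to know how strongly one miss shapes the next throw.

Use all 90 throws, and regress each player's change in error on their current error. The reason follows from how misses arise.

Write the error as e[t] = x[t] + n[t], where x is the offset in aim and n is execution noise. A player who shifts aim by a fraction a of each miss has x[t+1] = x[t] − a·e[t]. Subtracting successive errors gives:

e[t+1] − e[t] = −a·e[t] + n[t+1] − n[t]

This suggests fitting e[t+1] − e[t] = b0 + b1·e[t] and reporting −b1 with its confidence interval.

With an unfamiliar mapping from movement to outcome, x would start far from zero. The resulting run of large, same-signed misses would dominate the slope, and you would need to isolate the later, stable throws. These players have years of practice with this equipment and distance, and have warmed up. There is no mapping left to learn, so trimming would only cost precision.

Because n[t] also appears in e[t], −b1 is an index and does not equal a. Independent noise alone gives about one, so compare it with shuffled throws.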